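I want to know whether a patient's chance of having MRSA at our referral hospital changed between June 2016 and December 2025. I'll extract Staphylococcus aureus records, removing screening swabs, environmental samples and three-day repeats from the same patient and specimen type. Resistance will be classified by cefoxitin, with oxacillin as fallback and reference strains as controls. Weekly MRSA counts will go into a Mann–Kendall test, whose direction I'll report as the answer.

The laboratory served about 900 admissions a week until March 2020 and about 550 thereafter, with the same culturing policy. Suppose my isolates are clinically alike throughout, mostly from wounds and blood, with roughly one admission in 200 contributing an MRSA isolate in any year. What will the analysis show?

The test will almost certainly show a significant downward trend, even though a patient's chance of having MRSA has not changed.

At one MRSA isolate per 200 admissions, 900 admissions give about 4.5 isolates a week, and 550 give about 2.75. The series therefore holds roughly 200 weeks at the higher level, followed by roughly 300 weeks at a level 39% lower.

Could the fall in patient numbers really drive the test, given how noisy such small counts are? Chance alone would move each week's count by roughly two isolates, so the periods will overlap considerably. But Mann–Kendall compares every week with every later week, and about 60,000 of those pairs straddle March 2020. In those pairs, decreases will outnumber increases by roughly three or four to one, which is ample for a very small p-value. A single sustained step is enough to register as a trend. Removing repeats and classifying resistance carefully make the counts accurate, but do nothing to account for how many patients produced them.

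Obtain the weekly admission totals and analyse MRSA per 1,000 admissions, counting each admission once. Poisson or negative binomial regression, with log admissions as an offset, will estimate the change over time with a confidence interval. On these figures, the rate will be about 5 per 1,000 in both periods, with a rate ratio near 1. The answer to report is that MRSA counts fell with admissions while the risk per admission stayed steady.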